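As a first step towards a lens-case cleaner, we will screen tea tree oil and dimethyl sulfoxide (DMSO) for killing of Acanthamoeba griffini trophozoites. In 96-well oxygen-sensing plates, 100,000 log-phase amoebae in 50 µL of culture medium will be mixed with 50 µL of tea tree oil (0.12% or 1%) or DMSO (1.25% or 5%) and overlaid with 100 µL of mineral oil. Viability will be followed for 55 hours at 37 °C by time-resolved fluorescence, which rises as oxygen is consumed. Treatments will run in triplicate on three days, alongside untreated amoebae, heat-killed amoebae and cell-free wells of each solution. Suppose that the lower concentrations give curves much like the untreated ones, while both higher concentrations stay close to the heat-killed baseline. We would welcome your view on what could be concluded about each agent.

Your 100 µL of medium holds roughly 20 nmol of oxygen. At a rough 1 to 10 fmol per cell per minute, 100,000 amoebae would use that in minutes to hours, after which the signal is limited by resupply. Substantial killing could therefore hide beneath a normal plateau. Conversely, a flat trace only means that consumption is small relative to resupply, which can also describe inhibited or encysting amoebae. That is a real possibility with DMSO at a final 2.5%, a modest dose for outright killing.

The overlay also competes for tea tree oil. With equal volumes and oil-to-water partition ratios of roughly tens to thousands, most terpenes could leave the medium within hours. DMSO stays in the water. Your cell-free wells won't reveal this loss.

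You could conclude that both higher doses, 0.5% tea tree oil and 2.5% DMSO after mixing, strongly suppress respiration, but not that either kills. Killing is plausible for tea tree oil, while inhibition or encystment is likelier for DMSO. The low tea tree dose cannot be called inactive, because its exposure probably collapsed. Repeat the exposures in sealed glass without an overlay, wash, inspect for cysts, and measure regrowth by limiting dilution for one to two weeks.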